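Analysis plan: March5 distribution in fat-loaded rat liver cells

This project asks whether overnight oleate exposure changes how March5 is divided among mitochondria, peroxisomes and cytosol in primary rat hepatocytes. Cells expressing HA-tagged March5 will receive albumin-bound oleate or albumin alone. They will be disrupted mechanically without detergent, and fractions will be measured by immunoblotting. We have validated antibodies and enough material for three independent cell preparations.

The main risk is that March5 moves during sample preparation. Although it crosses the membrane four times, a substantial share can detach from mitochondria and appear cytosolic. A simple comparison of pellet and supernatant could mistake this for biology. The ATPase p97/VCP may keep extracting it after lysis, which protease inhibitors would not prevent.

1. We will add the p97 inhibitor NMS-873 to the lysis buffer at a starting concentration of 10 µM and process samples promptly on ice. Cultures will not be pretreated, as this would block real relocation.
2. For both feeding conditions, we will homogenize matched cells in buffer containing vehicle.
3. After clearing nuclei, we will collect a mitochondria-rich pellet at 3,000 × g. Spinning its supernatant at 100,000 × g will give a peroxisome-rich pellet and a final supernatant.
4. Equal cell equivalents of input and each fraction will be probed for HA, mitochondrial TOM20, peroxisomal PMP70 and cytosolic LDH. The first pellet will include peroxisomes. We will verify that the second is nearly free of mitochondria.
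5. We will check that the fractions sum to the input, then calculate released share = final supernatant / (first pellet + second pellet + final supernatant). No fixed correction will be applied, because the loss is poorly quantified.
6. We will compare feeding conditions within each preparation using peroxisome-rich share = second pellet / (first pellet + second pellet). This excludes soluble protein and describes enriched fractions rather than pure organelles.
7. If NMS-873 reduces the released share, we will regard release after lysis as likely. If it does not, we will titrate it and test whether release rises with the time the homogenate stands. Clean markers will not settle this, since TOM20 can remain when March5 leaves.
8. We will confirm location by imaging intact hepatocytes, with an endogenous tag if feasible. Dispersed signal would support a real cytosolic pool.

The p97 mechanism and the inhibitor's benefit apart from stepwise spins remain unproven. Detachment is known for overexpressed, tagged protein in human cells, so these controls will test whether it occurs in rat hepatocytes.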